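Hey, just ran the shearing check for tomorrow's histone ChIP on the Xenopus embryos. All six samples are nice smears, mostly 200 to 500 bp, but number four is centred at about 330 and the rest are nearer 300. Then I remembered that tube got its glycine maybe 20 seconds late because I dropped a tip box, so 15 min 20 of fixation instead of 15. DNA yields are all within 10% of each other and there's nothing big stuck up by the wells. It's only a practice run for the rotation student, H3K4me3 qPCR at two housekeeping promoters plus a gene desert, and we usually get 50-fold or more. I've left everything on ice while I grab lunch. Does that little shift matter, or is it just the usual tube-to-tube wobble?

That's the usual tube-to-tube wobble, so go ahead with all six. An extra 20 seconds is about 2% of your fixation time, too little to matter, and a 30 bp difference easily comes from sonicator position or how the lane ran. With matching yields, nothing stuck by the wells and most fragments at 200 to 500 bp, you have good chromatin for H3K4me3 qPCR.

When you're back from lunch:

- Treat number four exactly like the others. It doesn't need extra sonication, which would only add a real difference in handling.
- Keep the chromatin on ice in the cold room with protease inhibitors for tomorrow, and freeze any spare in aliquots at minus 80 °C. If it's in high-SDS buffer and turns cloudy, warm it briefly to redissolve the SDS before diluting.
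- Have the student set aside an input from each tube before adding antibody, since that's the easiest step to forget on a first run.

I'd expect number four to give your usual enrichment over the gene desert along with the rest.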